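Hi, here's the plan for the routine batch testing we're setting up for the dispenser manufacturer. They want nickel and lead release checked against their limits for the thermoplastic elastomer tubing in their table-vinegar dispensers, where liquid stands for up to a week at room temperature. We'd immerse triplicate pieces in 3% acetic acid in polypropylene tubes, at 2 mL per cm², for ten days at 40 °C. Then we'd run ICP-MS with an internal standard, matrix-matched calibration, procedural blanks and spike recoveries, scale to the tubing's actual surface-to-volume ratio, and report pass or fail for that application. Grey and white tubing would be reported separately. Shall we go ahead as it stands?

We need to know whether this test could pass tubing that would fail in use, so we begin with the liquid. Table vinegar is usually about 5% acetic acid, against our 3%. Because the acid is weak, that difference amounts to only about 0.1 pH unit, and acetate is in vast excess over any trace metal in both. Lead and nickel acetates are soluble, and 3% acetic acid is the conventional simulant for acidic foods. Ten days at 40 °C is also longer and warmer than a week at room temperature, which gives us margin.

Next we take the geometry. A filled tube holds a volume per unit area of one quarter of its bore, so an illustrative 4 mm bore gives 0.1 mL per cm². Our extract would then be twenty times more dilute than the standing vinegar, which the planned scaling corrects. A limit of, say, 10 µg/L would become 0.5 µg/L in the extract, comfortably measurable by ICP-MS for both metals. The larger volume favours release, if anything. Immersion also exposes the outer wall and cut ends, but in ordinary single-material tubing these are the same compound as the bore and are unlikely to make us underestimate release.

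Then we consider the measurement. Polypropylene and an acidic solution keep wall losses small, and procedural blanks reveal contamination from cutting or reagents. Matrix-matched calibration and the internal standard handle the effect of acetic acid on the signal, with spike recoveries confirming it. Pigments could make grey and white tubing differ, but we report them separately, and triplicates show variation between pieces. Finally, the verdict is restricted to this application and the manufacturer's limits, so we claim no more than we test.

None of these leaves an appreciable risk of a false pass, and we should go ahead as it stands.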